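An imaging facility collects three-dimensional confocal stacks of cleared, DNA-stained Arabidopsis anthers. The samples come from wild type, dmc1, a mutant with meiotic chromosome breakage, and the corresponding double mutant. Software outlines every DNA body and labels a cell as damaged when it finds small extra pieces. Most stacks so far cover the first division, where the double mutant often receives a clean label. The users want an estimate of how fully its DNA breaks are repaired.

Start from what the microscope detects, which is a piece of DNA that has moved away from its chromosome.

1. Let d be the fraction of cells with unrepaired breaks, and v the probability that such a cell shows a separate fragment. Ignoring background, the fraction labelled damaged is f = d × v.

2. While sisters are joined, cohesion probably holds broken pieces in place, making v small. A low f in meiosis I can therefore mean either repair or concealment. Optical sectioning cannot count a piece that has not detached.

3. Centromeric cohesion persists until anaphase II. Only then has all sister attachment gone, bringing f closer to d. **Anaphase II to early telophase II must therefore decide the question.** Image about 50 such cells per genotype across several plants, keeping metaphase II apart. This requires meiocytes that finish both divisions despite damage.

4. For each plant and stage, calculate f = fragmented cells / cells scored. Confirm by eye that missegregated whole chromosomes are not being called fragments. Compare the double mutant with both singles, treating plants as replicates.

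5. Calculate the gap, f(anaphase II) − f(meiosis I), separately against metaphase I and anaphase I. A gap larger than in dmc1 suggests hidden damage.

6. Because f cannot exceed 1, cells with two fragments and cells with twenty count alike. Record fragment and bridge numbers to reveal partial repair.

7. Repaired univalents still segregate randomly, so full rescue predicts seeds per silique near the low dmc1 value. Count them as a check.

8. An absence of breaks also makes d small. Infer restored repair only when late fragmentation is near dmc1 and break formation is demonstrated, for example with γH2AX staining.

Concealment by cohesion has not been tested directly, and unresolved chromatid links that snap could also widen the gap. Measure it in each genotype instead of borrowing a value of v.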